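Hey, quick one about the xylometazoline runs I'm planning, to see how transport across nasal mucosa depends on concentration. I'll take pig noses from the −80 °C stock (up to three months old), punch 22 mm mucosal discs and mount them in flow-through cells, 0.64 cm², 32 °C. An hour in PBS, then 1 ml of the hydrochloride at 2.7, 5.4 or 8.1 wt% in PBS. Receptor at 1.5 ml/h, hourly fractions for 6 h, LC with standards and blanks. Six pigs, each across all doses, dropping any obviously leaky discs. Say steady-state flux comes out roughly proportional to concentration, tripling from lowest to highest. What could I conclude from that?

My first thought is the freezing. Ice can damage epithelial membranes and junctions, and thawed mucosa won't retain normal active transport, so a disc could be more permeable than fresh tissue without looking leaky. Would that spoil this comparison? Each pig supplies every dose, so storage history is matched, and a general rise in permeability would scale all three fluxes together. To manufacture proportionality, leaks would have to carry most of the drug and hide a strongly nonlinear route. Xylometazoline is a small, lipophilic base that should cross mainly by passive diffusion anyway, and at these concentrations any carrier would probably be saturated even in fresh tissue. So I see freezing as a limit on the absolute numbers, with little threat to the trend.

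Next I wonder about the strength of the solutions, roughly 0.1–0.3 M. An amphiphilic salt at that level could self-associate or disturb the tissue, and the donors become increasingly hypertonic. But substantial aggregation should flatten the flux curve, while dose-dependent damage should steepen it. Getting a straight, proportional response would need those effects to cancel across the range, which is less likely than both changing permeability only modestly.

I also check whether the driving force holds up. Taking a fairly generous rough permeability of 0.00001 cm/s, the donor loses about 13% over six hours, and the receptor stays at about 1.5% of the donor concentration. Both fractions are the same at every dose, so neither distorts the ratio.

I'd conclude that transport behaves as passive, Fickian diffusion with an approximately constant apparent permeability between 2.7 and 8.1 wt%, with no sign of saturation or of increasing barrier damage across that range. The slope of flux against concentration gives that permeability coefficient. I'd report it for frozen and thawed pig mucosa at 32 °C, without assuming the same value for a living nose at spray strength.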